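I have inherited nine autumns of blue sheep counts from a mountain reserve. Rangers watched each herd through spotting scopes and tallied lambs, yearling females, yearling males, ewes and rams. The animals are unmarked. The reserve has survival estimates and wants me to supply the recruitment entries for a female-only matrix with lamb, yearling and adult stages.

My first thought is lambs per ewe, but yearlings of both sexes resemble ewes. Even with their own columns, an unknown share may have been tallied as ewes each year. Applying that diluted ratio only to adults would understate recruitment.

I'll look for yearling female counts well below half the previous year's lambs times their survival, given similar coverage. That evidence is only indirect, so I want a denominator that these mistakes cannot alter:

R = lambs / (ewes + all yearlings, whether female, male or unsexed).

The model must then rebuild that denominator. Female lambs equal 0.5 × R × (A + 2Y), with A adult and Y yearling females at the same census. Yearling females count twice to stand in for the omitted males, although they don't breed.

With stage survivals SL, SY and SA and next autumn's R, my top row is [R × SL, 0.5 × R × SY, 0.5 × R × SA]. The first entry is doubled because today's lambs will be yearlings by then. This assumes that rangers encounter both yearling sexes equally, and it won't recover missed lambs.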